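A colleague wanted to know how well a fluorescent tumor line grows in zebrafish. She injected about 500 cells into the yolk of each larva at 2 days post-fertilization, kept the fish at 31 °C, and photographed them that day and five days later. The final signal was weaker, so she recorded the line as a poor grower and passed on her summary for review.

Yolk grafts can expand, stall, or shrink, even when the cells thrive elsewhere. They can also reverse course. B16 mouse melanoma rises roughly 1.7-fold in three days and then falls sharply unless dexamethasone is given, which suggests host immunity. Her two photographs would miss such a rise.

Labs get differing results, so she should image her line daily in both yolk and perivitelline space, calculating burden as area × mean intensity summed over all deposits. If it peaks, she should report peak/start and final/peak. Otherwise, final/start is enough.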